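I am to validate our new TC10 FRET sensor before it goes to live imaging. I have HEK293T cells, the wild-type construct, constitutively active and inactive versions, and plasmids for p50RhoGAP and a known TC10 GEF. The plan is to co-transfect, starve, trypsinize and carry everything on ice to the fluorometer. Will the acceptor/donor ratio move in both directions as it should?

First, I need to move the GAP test into attached, unstarved cells. In HEK293T, a wild-type TC10 sensor reads nearly fully active in fixed monolayers, but at baseline after starvation, trypsinization and chilling. In my cuvettes, p50RhoGAP would have nothing to lower, and I could end up rejecting a good construct.

So I'll seed on poly-L-lysine and, 48 hours after transfection, fix in place with 1.0% formaldehyde in PBS for 15 minutes. After two PBS washes, I'll read the plate immediately, looking for a ratio below sensor alone.

The GEF test benefits from a low start. At 48 hours, those cells get 6 hours of serum starvation in medium with 2.0% BSA, a PBS wash and brief trypsinization. They'll wait unfixed in cold PBS on ice, beside matching sensor-only cells, and I'll look for a rise.

Since our construct is new, I can't assume it shares that baseline shift. Both mutants will go through each preparation to mark its ceiling and floor. I'll book the plate reader for the GAP and keep the fluorometer for the GEF.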